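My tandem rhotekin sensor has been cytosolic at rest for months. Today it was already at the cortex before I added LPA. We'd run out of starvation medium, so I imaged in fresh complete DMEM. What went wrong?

Most likely it was the serum in the complete DMEM. Serum contains LPA and S1P, both strong Rho activators, so the fresh medium stimulated the cells before you did. Your sensor was probably reporting correctly.

Wash twice and return the cells to serum-free medium for your usual starvation period, or use a fresh dish. Plain DMEM will do, with 0.1% fatty-acid-free BSA if you have it (ordinary BSA can carry LPA). Image in that medium too, and you should get your cytosolic baseline and LPA response back.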